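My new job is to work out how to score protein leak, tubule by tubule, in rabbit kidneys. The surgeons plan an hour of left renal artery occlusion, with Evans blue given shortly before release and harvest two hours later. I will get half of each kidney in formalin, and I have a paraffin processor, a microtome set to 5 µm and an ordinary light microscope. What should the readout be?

Whatever I score has to be visible in a few micrometres of processed tissue. Strong colour in a lump doesn't promise that. There may be too little depth to absorb much light, or the baths may remove the colour, though both are conjectures.

The tempting readout is the dye already in the animal. Yet post-ischemic rat kidneys can be deep blue throughout and give sections in which only the blood is blue. I don't know that rabbits behave alike, but if so, a dye count would come out near zero however many tubules held protein.

I'll therefore locate the leak with an albumin antibody, and let Evans blue report only gross leak and blood entry. I need a primary validated for rabbit albumin, preferably raised in another species, titrated on nonischemic kidney. I'll quench endogenous peroxidase, develop with DAB, and include injured sections without primary. To check the dye, I'll ask for photographs of the fresh cut faces and keep a neighbouring section unstained: a blue organ with antibody-positive but dye-negative tubules would settle it. My score will be the percentage of tubules with luminal or diffuse cytoplasmic brown, leaving out vessels and reabsorption droplets.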